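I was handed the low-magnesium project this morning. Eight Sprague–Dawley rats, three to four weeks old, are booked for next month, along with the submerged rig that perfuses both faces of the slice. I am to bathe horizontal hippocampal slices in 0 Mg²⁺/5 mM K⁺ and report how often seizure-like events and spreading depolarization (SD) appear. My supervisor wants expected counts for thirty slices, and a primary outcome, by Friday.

My first instinct is that such young, excitable tissue will give plenty of SD. But species and chamber are what I should go by. On this rig, mouse slices would give SD about four times in five, or once in five with top flow only. Rat slices will probably give none, and youth won't rescue that.

So my primary outcome will be seizure-like events. I'll predict 30 × 0.75, or about 22 slices, allowing for 15–27, and log SD as an exception. If my supervisor needs SD from rats, I'll ask for an interface chamber or trigger it with focal potassium.

I'll record CA3 for the whole hour. Both events start with bursts, so I need DC recording and transmitted light. A small shift with nearly simultaneous brightening suggests a seizure-like event, whereas several millivolts with a creeping bright front means SD.

These expectations come mostly from one laboratory, so I'll run mouse slices as a positive control. Should all thirty rat slices lack SD, I'll report a 95% upper bound of about 3/30, or 10%, noting that shared animals push it higher.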